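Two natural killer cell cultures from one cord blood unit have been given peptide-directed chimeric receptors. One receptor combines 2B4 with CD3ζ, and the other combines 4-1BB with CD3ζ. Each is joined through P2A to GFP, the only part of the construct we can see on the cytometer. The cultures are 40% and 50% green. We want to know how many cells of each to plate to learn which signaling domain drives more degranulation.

Run an anti-CD3ζ western blot before calculating any cell numbers. The reason follows from how a cell becomes green.

Translation across P2A yields two separate proteins, and each accumulates according to its own folding and turnover. GFP can therefore be abundant while its partner is nearly absent, even in just one of two similar constructs.

A well of N cells, with green fraction f and receptor amount r per green cell, contains N × f × r receptor. Matching green counts fixes N × f but leaves r unknown, so a collapse in r looks like a weak signaling domain.

To estimate r, run equal lysate protein under reducing conditions beside untransduced cells, and probe the CD3ζ cytoplasmic region. The receptor is the extra band above native CD3ζ at about 16 kDa. With unsaturated bands:

r ∝ receptor signal ÷ loading-control signal ÷ f.

This roughly measures total protein, including any inside the cell, and has no established threshold. Match green counts only if the estimates are comparable. If one receptor is barely detectable, sequence its plasmid and retest without GFP before judging its signaling domain.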